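Many processes give their best return at moderate drive, because further effort brings competing effects.

Bacterial extract for cell-free protein synthesis is an example. Ultrasound must break the cells open, but about twice the optimal energy makes a less active extract, possibly by freeing interfering material. A warm incubation and another spin help restore it. The general warning is that a necessary input can be oversupplied.

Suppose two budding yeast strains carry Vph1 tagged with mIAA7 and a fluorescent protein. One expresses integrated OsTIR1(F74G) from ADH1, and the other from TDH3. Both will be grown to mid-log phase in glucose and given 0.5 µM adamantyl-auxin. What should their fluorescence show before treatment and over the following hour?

The strains differ in how hard one step is driven, so either side of a peak is possible.

- Ultrasound energy corresponds to receptor expression.
- Extract activity corresponds to induced loss of Vph1.
- Interfering material loosely corresponds to surplus receptor, which may bind target and ligase separately. Neither explanation is proven.

Ranking the strains by promoter strength would therefore overrate TDH3. Unlike the extract, it has no established clean-up step, so the remedy is less receptor.

The actual numbers must be learned. Moderate ADH1 expression is already sufficient, removing about 90% of Vph1 in 30 minutes and over 95% in 60. Very strong TDH3 expression does no better, and can both lower the starting signal and leave more behind. Use ADH1, checking its starting level against a tagged strain lacking receptor.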